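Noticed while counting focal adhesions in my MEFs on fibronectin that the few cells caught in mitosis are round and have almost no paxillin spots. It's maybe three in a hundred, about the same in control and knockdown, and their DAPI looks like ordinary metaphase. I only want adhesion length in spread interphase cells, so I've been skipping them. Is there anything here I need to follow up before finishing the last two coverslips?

No, there's nothing to follow up. Cells normally round up and disassemble most of their paxillin adhesions during mitosis, and about 3% is an ordinary mitotic fraction for growing MEFs. With similar numbers in both groups and normal metaphase DAPI, nothing suggests a knockdown effect on division.

Skipping them is right for your question. Finish the last two coverslips the same way, and note in your methods that you measured only spread interphase cells, excluding mitotic cells by shape and DAPI. Leave out pairs of daughters that are still respreading too, since their adhesions tend to be small.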